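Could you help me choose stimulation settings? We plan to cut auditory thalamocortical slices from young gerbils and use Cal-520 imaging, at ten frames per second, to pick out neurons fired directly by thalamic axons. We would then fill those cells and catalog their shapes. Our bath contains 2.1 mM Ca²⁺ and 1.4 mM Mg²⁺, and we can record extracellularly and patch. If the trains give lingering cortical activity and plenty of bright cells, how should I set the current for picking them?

A catalog of whichever cells brighten could be filled with neurons fired by their cortical neighbors, because your imaging cannot separate those from direct responders. Simply easing off the current may fail too. In young mouse auditory slices, network bursts called UP states can arise at lower intensities than detectable short-latency spikes. The evidence is limited even there, so for gerbils this is a risk to test.

1. In your normal bath, work up through roughly 10–150 μA. Record in layers 4 and 5, noting time-locked spikes and UP states separately. If early spiking becomes reliable and stops growing before bursts appear, image at that level and go to step 5.

2. Failing that, use layer 5 multiunit activity to find a current at which four pulses at 40 Hz evoke UP states on consecutive trials. Mouse slices typically take 50–100 μA, but let your own series decide.

3. Change to 4 mM Ca²⁺ and 4.2 mM Mg²⁺, swapping phosphate and sulfate salts for chlorides, or add 40 μM APV. This is the step that does most to enrich for your cells. The current must be low enough that bursts stay blocked.

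4. Verify that the bursts have gone and the early field potential has not, then image. Responders can fall to a tenth or a fifth of their former number, though gerbils may differ.

5. Check timing as you patch to fill. Useful starting criteria are an EPSP within 5 ms, a spike within 10 ms and jitter below 1 ms, allowing for later spikes in directly driven Martinotti-like cells. At the end, apply 10 μM CNQX with 40 μM APV and set aside cells that keep firing as probably antidromic.

Suppression can make direct responders fail to spike even when the field potential looks unchanged, and it might affect some types more than others. Since that matters for a catalog, track a few early-firing cells on-cell as the solution changes. Describe the shapes you find as a possibly biased sample, and do not conclude that a missing type lacks direct drive.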